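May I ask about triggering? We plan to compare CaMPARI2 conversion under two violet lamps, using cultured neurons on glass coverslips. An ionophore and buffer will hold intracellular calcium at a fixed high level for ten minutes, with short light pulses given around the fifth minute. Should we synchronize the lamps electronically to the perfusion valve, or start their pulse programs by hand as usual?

Short exposures after a stimulus do raise a timing question, because a slow sensor may not yet reflect a sudden change. After a brief neural burst, CaMPARI2 can label better with light starting at 500-750 ms than at 250 ms, probably because calcium and the protein both need time. Labs differ on this, so check it if you ever map bursts.

That problem requires a signal that is still changing when the light arrives. Your calcium will have been clamped for minutes, so a second either way samples the same state. Start the programs by hand, and compare the red/green ratios as usual.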